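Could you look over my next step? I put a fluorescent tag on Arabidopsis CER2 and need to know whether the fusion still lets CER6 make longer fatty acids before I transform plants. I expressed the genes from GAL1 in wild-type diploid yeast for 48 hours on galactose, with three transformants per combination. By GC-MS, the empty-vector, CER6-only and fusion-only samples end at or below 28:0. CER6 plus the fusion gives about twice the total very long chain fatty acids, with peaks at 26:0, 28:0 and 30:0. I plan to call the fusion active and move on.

The detail that counts is the 30:0 peak, which your pair makes and all three controls lack. That is the evidence needed for extension, and your reading is right.

A two-day galactose induction becomes a concern when amounts rise but the longest product stays at the host's limit. Maize synthase and accessory pairs can behave that way despite being able to extend further, and such a result calls for retesting with the GPD promoter on glucose for 72 hours. The danger there is an overlooked product. Your conditions have already revealed the product, as galactose induction can with Arabidopsis pairs, so you have no reason to rebuild the plasmids.

Finish the analysis in the ordinary way.

1. Match the retention time and mass spectrum of the new peak to an authentic 30:0 standard derivatized like your samples.
2. Inspect the same retention window in each control and a blank. Use a dilute standard to confirm that a trace would have been visible, and check that you extracted comparable amounts of cells.
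3. Verify that all three transformants carrying the pair contain the peak.
4. Normalize to your internal standard and cell mass, then present total amount and chain length as separate results. The claim rests on the new chain length, since doubling alone would not establish it.
5. Confirm the finding in a second diploid strain with the same plasmids and induction, and record the promoter, medium, harvest time and hosts in your methods.

Then go ahead with the plants. You can say that tagged CER2 supports extension to 30:0 with CER6 in yeast. That does not demonstrate direct binding, and the activity may depend partly on yeast components, so rescue of the wax defect in a cer2 mutant is the right test of the fusion in its natural setting.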